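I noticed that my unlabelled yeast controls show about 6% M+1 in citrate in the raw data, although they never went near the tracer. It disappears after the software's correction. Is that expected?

Yes, that's exactly what you should see. About 1.1% of all natural carbon is carbon-13, and citrate has six carbons, so roughly 6% of its molecules contain one heavy carbon without any help from a tracer. The software subtracts this natural abundance, and your controls returning to zero is a good sign that both the measurement and the correction are working.

You may also see a small raw M+2 signal, up to about 1.5%, mostly from oxygen-18. Larger molecules will show more M+1, around 11% of the M+0 peak for ATP, for example. Corrected values a few tenths of a percent either side of zero are ordinary noise.

Go ahead and use the corrected data, applying the same correction to your labelled samples, and enter the tracer purity (usually 99%) if the software asks. Keep an unlabelled control in each batch, since any metabolite that still looks labelled after correction probably has an overlapping peak or an integration problem.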